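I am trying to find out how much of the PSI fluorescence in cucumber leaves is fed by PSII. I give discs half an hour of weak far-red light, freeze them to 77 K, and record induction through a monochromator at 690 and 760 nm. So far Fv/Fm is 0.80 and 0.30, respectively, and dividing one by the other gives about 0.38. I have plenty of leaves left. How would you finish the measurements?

Your 760 nm channel probably lies past the purest PSI signal. PSII's tail declines more slowly than the PSI band and supplies roughly 10–20% of Fm there. A 15% share would reduce your answer to about 0.26.

On fresh discs, collect Fm and R = Fv/Fm every 10 nm between 730 and 780 nm. Move detection to the lowest R, usually near 750 nm. Obtain the leftover PSII share, γ = (a + bλ)/Fm(λ), by fitting R(λ) = γR690 + (1 − γ)RI with constants a, b and RI free. Report (R/R690 − γ)/(1 − γ) at your new wavelength.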